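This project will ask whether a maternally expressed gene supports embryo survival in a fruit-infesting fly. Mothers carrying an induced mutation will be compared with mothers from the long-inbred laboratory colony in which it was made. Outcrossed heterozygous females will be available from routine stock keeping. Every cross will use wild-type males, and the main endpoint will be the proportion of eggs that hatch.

The sole planned baseline is the parent colony, which may hatch poorly itself. One Drosophila parent stock hatches about half its eggs, versus over four-fifths for partly outcrossed heterozygotes, and our bet is that those eggs never get past the first mitosis. We will therefore run heterozygous mothers too. If the controls disagree, our first try will be staging timed embryos with and without eggs that have not completed cycle 1. That forfeits earlier mutant effects and cannot quantify the mutation's hatching cost. We will pursue a later delay only if the controls converge and mutants trail both.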